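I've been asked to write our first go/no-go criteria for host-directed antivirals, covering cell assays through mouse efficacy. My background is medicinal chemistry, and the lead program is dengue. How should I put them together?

Work backward from a target product profile, probably a short oral course started after fever begins, and agree on the gates before seeing data. I'd start with these:

- Require an EC50 below 1 µM by infectious yield across all four serotypes, confirmed in primary human cells.
- Seek a selectivity index above 10, preferably 30, including cytostasis assays.
- Confirm the mechanism with target knockdown and an inactive analog.
- Require tolerated unbound trough levels above the unbound EC90, plus activity against the mouse target.
- Look for at least a log less viremia in AG129 mice, with benefit when dosing starts 24 to 48 hours after infection.

AG129 mice lack interferon receptors, which even seemingly unrelated mechanisms may need, so first compare activity in AG129 and wild-type macrophages. Activity only in wild-type cells makes AG129 failure inconclusive. Hold the decision, check with receptor blockade since strain backgrounds also differ, and use an interferon-competent model.

Treat weak potency or exposure as reasons to optimize, and efficacy inseparable from on-target toxicity as a stop.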